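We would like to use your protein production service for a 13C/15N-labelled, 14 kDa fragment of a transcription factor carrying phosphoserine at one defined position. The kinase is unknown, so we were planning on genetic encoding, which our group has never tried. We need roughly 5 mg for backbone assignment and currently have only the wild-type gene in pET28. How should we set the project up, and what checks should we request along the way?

Genetic encoding suits this project, and we suggest commissioning a pilot before committing to 13C.

1. Send us the sequence, phosphosite and any solubility data. The construct needs TAG at that site, TAA as its stop and a cleavable C-terminal His tag to select against truncations.
2. Allow for recloning, because pET28 has an origin incompatible with the common pKW2-EFSep machinery plasmid. A p15A vector solves this.
3. Request 50 mL trials alongside wild type in BL21(DE3) ΔserB, or a B95 ΔserB derivative if truncation dominates. Ask for Phos-tag gels with a phosphatase-treated control.
4. Follow with a 15N pilot in the intended production medium, since phosphorylation can fall outside rich medium. These hosts require serine, best supplied as labelled algal hydrolysate. B95 lacks release factor 1, so high-density labelling with cool expression can give good yields with ordinary amino acids at TAG. For that host, budget for low-density growth directly in complete labelled medium, at 37°C or down to 25°C if solubility requires. Request the phosphorylated fraction, purified yield, an HSQC and a week's stability test.
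5. Scale from the phosphoprotein yield with a 50% margin, purifying with phosphatase inhibitors and finishing with ion exchange.
6. Agree release criteria, such as 95% purity, 90% phosphorylation and 95% isotope enrichment, with intact mass and MS/MS confirming the site.

Five milligrams gives about 0.7 mM in 500 µL, or two weaker Shigemi samples. Order labelled wild type too, for comparison. If yields are poor, assign that cheaper protein and transfer the assignments using a smaller phosphorylated sample, or consider ligating a synthetic phosphopeptide if the site is near a terminus.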